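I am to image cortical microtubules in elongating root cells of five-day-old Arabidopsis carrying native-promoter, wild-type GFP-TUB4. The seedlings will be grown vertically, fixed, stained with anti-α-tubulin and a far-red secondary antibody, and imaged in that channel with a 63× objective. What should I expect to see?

A tagged subunit makes me pause, because it reveals a polymer only if the cell builds it in, and tissues can differ in how readily they do so. Wild-type GFP-TUB4 joins shoot microtubules but stays cytosolic in roots. Live root imaging therefore calls for the T166A substitution, which probably works by preventing phosphorylation at that site.

For this to spoil my pictures, though, the signal would have to depend on the fusion assembling. Mine comes from an antibody against the plant's own α-tubulin, which makes up root microtubules whether or not the fusion joins them. Diffuse GFP won't appear in the far-red channel.

I expect distinct filaments, mostly transverse in rapidly elongating cells. I'll keep the existing line and stain as planned.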